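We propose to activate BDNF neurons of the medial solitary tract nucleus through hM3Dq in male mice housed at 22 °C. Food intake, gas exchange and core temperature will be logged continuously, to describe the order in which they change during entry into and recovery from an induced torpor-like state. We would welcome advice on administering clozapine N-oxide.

Whenever feeding is recorded under artificial stimulation, I ask whether the drive might suppress the animal as a whole. That misleads if the suppression is then read as selective control. In these cells, 1 mg/kg lowers temperature and expenditure, probably through torpor, which is why appetite studies should titrate to about 0.03 mg/kg and confirm that both are spared.

Your stated subject, however, is the suppressed state itself, and a dose that avoided it would leave you nothing to describe. Use the conventional 1 mg/kg, with the ordinary vehicle and receptor-negative controls, and keep recording until the traces return to baseline.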